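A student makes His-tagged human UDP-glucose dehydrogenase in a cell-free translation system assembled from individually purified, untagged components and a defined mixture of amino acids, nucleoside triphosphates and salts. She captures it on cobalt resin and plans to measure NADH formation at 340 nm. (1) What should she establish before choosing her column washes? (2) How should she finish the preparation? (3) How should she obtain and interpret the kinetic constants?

**Answer 1.** Establish what the enzyme was exposed to while it was being made. When expressed in E. coli cells, it picks up UDP-4-keto-xylose, a host metabolite that stabilizes the inactive hexamer and survives salt washes, dialysis and gel filtration. That causes a lag and inflated Km values, and it calls for a column wash with 50 mM sodium tetraborate, 100 mM NaCl, pH 9.2. Her enzyme, however, was made from purified components, with no cells or crude extract to supply the metabolite. Ordinary purification is therefore right, and a borate wash would have nothing to remove.

**Answer 2.** She should use 50 mM Na/K phosphate, pH 7.8, as the base buffer and run each wash to baseline. The first wash contains 300 mM NaCl and 5 mM imidazole, the second contains 1 M NaCl, and the third contains 10% glycerol. She then elutes with 300 mM imidazole in the same phosphate and dialyzes. She can check purity by SDS-PAGE and calculate the molar subunit concentration as A280/50,600 for a 1 cm path.

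**Answer 3.** She should follow 340 nm at pH 7.5 and 25 °C, varying one substrate while holding the other near saturation. Steady-state rates should be taken before 10% of the substrate is consumed and fitted to v = Vmax[S]^h/(Km^h + [S]^h), where h is the Hill coefficient. A value of h a little below one for NAD+ is no cause for alarm, because the inhibitor-free enzyme has mild negative cooperativity. She can report the fitted constants, with their uncertainties and the assay conditions, as properties of the enzyme itself.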